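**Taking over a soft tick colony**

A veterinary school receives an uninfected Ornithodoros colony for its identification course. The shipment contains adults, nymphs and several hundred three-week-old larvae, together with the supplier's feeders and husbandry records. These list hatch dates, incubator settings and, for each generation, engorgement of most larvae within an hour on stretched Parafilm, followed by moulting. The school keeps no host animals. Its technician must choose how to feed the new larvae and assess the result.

The technician should continue with the supplier's membrane procedure. Stretch the Parafilm as specified, fill the feeders with the same type of fresh blood, and bring them to the recorded temperature. Allow the larvae an hour, collect those that have engorged, and return them to their usual holding conditions. Express engorgement and mortality relative to all larvae offered the meal, and moulting relative to those engorged.

A different approach is needed when larvae require blood but will not readily take it across a membrane. In *Ornithodoros tholozani*, for example, they appear too small to attach, and a colony can stall at this stage. Such larvae are fed by overnight immersion, five to 100 µL of heparinized bovine blood at 35°C, and are then washed, dried and housed separately.

Here, the records show that larvae of this very colony feed through Parafilm and go on to moult. Immersion would replace a working routine with a longer one of no evident benefit. Comparing the first batch with the supplier's figures is a sufficient check.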